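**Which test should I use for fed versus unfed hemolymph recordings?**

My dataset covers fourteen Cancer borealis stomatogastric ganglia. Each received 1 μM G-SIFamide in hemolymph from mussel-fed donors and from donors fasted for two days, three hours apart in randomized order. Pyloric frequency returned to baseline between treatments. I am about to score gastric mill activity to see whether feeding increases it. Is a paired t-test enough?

Recordings like these come from a fresh circuit on the first application and a desensitized one on the second. G-SIFamide in hemolymph suppresses later gastric mill activation for hours, while the pyloric circuit remains responsive. Your recovery check cannot detect that, and paired differences will largely reflect order.

Fortunately, you randomized, so your first applications form a valid experiment with two independent groups. Analyze only those.

Remove the first minute and rate four 200-second blocks as rhythmic, irregular, or nonrhythmic. Identify the rhythm from inferior cardiac bursts at least one second long, with pyloric interruptions and coordinated gastric neuron activity. Do not insist that the lateral and dorsal gastric neurons alternate, because dorsal gastric timing is variable.

Get one rhythmic fraction and one long burst count per ganglion, then use an unpaired permutation test. Avoid a yes/no score, since most ganglia may respond in either group. Your groups are small, so the feeding estimate may be inconclusive. Plot the second applications separately to see the carryover yourself.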